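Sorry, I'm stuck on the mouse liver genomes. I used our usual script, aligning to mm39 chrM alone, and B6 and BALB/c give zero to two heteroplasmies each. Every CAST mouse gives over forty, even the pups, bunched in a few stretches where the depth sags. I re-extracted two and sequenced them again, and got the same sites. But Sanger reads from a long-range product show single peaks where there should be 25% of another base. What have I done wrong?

Your bench work looks fine, and the likely culprit is the reference. The mm39 chrM is B6, which differs from CAST at hundreds of positions. Real reads drop out in divergent stretches, while reads from nuclear mitochondrial copies (NUMTs) have nowhere else to align and appear as heteroplasmy. Long-range PCR largely excludes those, so trust your Sanger traces.

Realign one mouse to a CAST mitochondrial sequence plus the nuclear genome, ideally CAST/EiJ, keeping only one mitochondrial contig. Use BWA-MEM defaults, require mapping quality of at least 20, and check your script for strict mismatch filters. The depth should level out and most calls should vanish.

If clusters survive, suspect NUMTs missing from the assembly and deep sequence your long-range products. Treat all three strains equivalently before comparing counts.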